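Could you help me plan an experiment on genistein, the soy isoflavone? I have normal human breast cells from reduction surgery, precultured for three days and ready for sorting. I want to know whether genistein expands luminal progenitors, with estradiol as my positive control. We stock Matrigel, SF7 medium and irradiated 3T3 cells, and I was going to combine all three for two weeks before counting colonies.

Keep the 3T3 cells out of your main gels. They can almost double progenitor frequency unaided, leaving even estradiol barely above vehicle when it might otherwise give about twofold. A weaker estrogen could then look inactive. Densely seeded progenitors can last the full two weeks alone.

1. Run a colony assay on the sorted cells to establish input frequency.
2. Set 50 µL of growth factor-reduced, phenol red-free Matrigel per well in a 96-well plate, and add 50,000 progenitors.
3. Grow them for seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract.
4. Drop the extract and treat for seven days with vehicle, 10 nM estradiol or your genistein doses, each with and without 500 nM fulvestrant. Match solvents throughout. Feeding every two to three days is sensible, though untested.
5. Dissociate, count viable cells, and plate identical colony assays on feeders.
6. Divide colonies by epithelial cells plated to get frequency. Calculate absolute expansion as (final frequency × cells recovered)/(input frequency × cells seeded).

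A vehicle value far above input suggests background stimulation. Fulvestrant should remove a receptor-mediated gain. If it takes frequency below vehicle, consider residual estrogen in the gel and check viability.

To verify signaling, move spare established gels into phenol red-free medium with 5% charcoal-stripped serum for 48 hours, then add estradiol or vehicle for 24. Assay PGR, GREB1, H19 and ESR1 as a set, and consider another harvest on treatment day seven. PGR induction is usual but not universal, so do not discard cultures just because PGR and TFF1 stay level.

The evidence for feeder masking is thin, density may explain some of it, and labs disagree. Check it in your hands by repeating the treatments with 200,000 feeders and the same 50,000 progenitors.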